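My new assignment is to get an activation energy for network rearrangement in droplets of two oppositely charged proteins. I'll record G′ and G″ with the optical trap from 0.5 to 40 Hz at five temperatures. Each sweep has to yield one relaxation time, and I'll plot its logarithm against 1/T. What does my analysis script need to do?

Above all, it must extract the slow time from a two-component Maxwell fit at every temperature. I'll fit G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²) in one pass, with ω in radians per second. The fast mode gets viscosity η₀ and time τ₀, and the slow mode gets η₁ and τ₁.

Reading off crossovers would be easier. But when the times are fivefold or further apart, the inverse crossover slides toward τ₀ as η₀/η₁ climbs past about a quarter. If warming changes that ratio in my droplets, I would mistake the slide for part of the energy barrier.

I'll run one-mode fits as well, since the crossover will do if those are adequate. My coldest sweep may be the hardest to constrain. Wherever 1/τ₁ is below my lowest ω, or deleting the first two points shifts τ₁, I'll add slower oscillations.

Contacts breaking and re-forming are the likely source of τ₁, so I'll regress ln τ₁ on 1/T, weight by the uncertainties, and report the slope times the gas constant as the slow mode's activation energy.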